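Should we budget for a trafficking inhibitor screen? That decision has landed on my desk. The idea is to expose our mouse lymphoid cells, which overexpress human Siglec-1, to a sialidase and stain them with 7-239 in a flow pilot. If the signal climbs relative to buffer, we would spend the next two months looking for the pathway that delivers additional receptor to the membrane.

That criterion could approve the screen with no delivery to investigate. On these cells, sialic acids interfere with 7-239 binding, so I expect a climb simply from removing them. The pilot needs a steadier measure of receptor, and clone 7D2 provides one, since digestion lifts its staining only slightly.

I'll titrate both clones, in separate tubes, on enzyme-treated and buffer-treated cells, and check for loss of MAL-II lectin binding to confirm digestion. Then I'll compare background-corrected fold changes across the titration.

A big jump with 7-239 beside a small one with 7D2 won't justify two months of work. New receptor can't account for that disagreement, and the small shared part might be either extra protein or easier staining.

What would change my mind is a substantial rise with both clones, backed by more Siglec-1 in a surface biotinylation and immunoblot. That would give us a real increase to explain. For now I'll budget for 7D2 and the expanded pilot, and hold the inhibitor order.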